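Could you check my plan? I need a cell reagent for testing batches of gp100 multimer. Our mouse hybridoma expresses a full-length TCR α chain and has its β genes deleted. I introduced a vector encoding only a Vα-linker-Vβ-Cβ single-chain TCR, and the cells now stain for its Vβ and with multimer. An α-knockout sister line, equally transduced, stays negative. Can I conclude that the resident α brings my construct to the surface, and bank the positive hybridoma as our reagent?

Yes, you can. Rescue by a lone α misleads when it is used to predict mispairing in T cells, where β chains and a supplied Cα would compete. Your finished reagent is this same hybridoma, which has neither competitor, so you have measured the conditions that matter.

The sister line supports your reading that surface expression depends on α. Sort the cells positive for both Vβ and multimer, check that an irrelevant multimer does not bind, confirm that staining holds over several passages, and freeze your bank.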